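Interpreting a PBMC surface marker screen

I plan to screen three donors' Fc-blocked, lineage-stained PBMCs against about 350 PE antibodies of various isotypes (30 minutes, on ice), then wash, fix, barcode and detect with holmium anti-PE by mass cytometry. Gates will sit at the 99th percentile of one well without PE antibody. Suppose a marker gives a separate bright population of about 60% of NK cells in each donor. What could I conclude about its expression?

The blank well captures background from the anti-PE reagent and the instrument, but not the stickiness of each primary antibody, so its 99th percentile could be a little low for some isotypes. That matters for dim markers, where a small shift of the whole population crosses the gate. To explain this result, however, nonspecific binding would have to label one subset brightly in all three donors, despite Fc blocking, while sparing the other NK cells. That is very unlikely, and the screen's many antibodies of the same isotype would display any such pattern too. With two separate populations, moving the gate into the valley between them would change the percentage only slightly.

Staining live cells on ice before fixation also means that the signal comes from the cell surface. You can conclude that the marker is expressed on the surface of a distinct subset, about 60% of NK cells, consistently across these three donors, with the remainder expressing little or none.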